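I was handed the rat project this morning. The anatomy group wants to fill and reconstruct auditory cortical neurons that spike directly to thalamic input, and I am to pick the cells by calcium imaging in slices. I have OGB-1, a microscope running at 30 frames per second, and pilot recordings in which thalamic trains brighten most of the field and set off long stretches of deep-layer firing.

Those long stretches look like UP states, so most bright cells are probably network driven, and my imaging is too slow to tell which. I could weaken the stimulus, but if bursts ignite before direct spiking begins, I will lose the cells I need. That ordering has only limited support, from mice, so I will start with an intensity series. Reliable, pulse-locked spikes well below burst threshold could let me stay in normal ACSF. Otherwise I need strong input and a suppressed network.

1. I will center the image on the largest early layer 4 field response, then monitor layer 5 throughout for sustained multiunit activity at 0.5–3 kHz.
2. In normal ACSF, I will increase the current until four pulses at 40 Hz give UP states on successive trials, and image this reference. I expect 50–100 μA, but each slice needs calibrating.
3. I will change to ACSF with 4 mM CaCl₂ and 4.2 mM MgCl₂, without phosphate or sulfate. My alternative is 40 μM APV.
4. Everything depends on the next check. At the same current, UP states must disappear while the early field potential holds steady. If bursts remain, I will lower the current and repeat the test in both baths.
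5. With the network suppressed, I will average at least nine burst-free trials and select cells whose ΔF/F exceeds three baseline standard deviations over roughly 130 ms. The list should be short, particularly in layers 2/3.
6. I will wash out and make sure the reference response returns.

These cells are still only candidates. While patching to fill them, I will look for spike latencies below 10 ms and jitter below 1 ms. Cell-attached recordings will tell me my detection sensitivity, since I might miss about a third of cells that fire on half the trials. I will finish with CNQX plus APV to reveal antidromic cells.

I must also warn the anatomists that high divalents raise spike threshold and APV reduces summation, so either may leave true targets out of their sample.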